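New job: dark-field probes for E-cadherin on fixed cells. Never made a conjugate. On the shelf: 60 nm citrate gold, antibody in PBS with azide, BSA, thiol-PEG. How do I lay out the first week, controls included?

Start with passive adsorption and BSA blocking. Skip thiol-PEG initially, since long exposure to an excess can strip adsorbed antibody. Losses vary, so if you need PEG later, compare staining with and without it, and attach the antibody through a sulfur-terminated PEG linker if the signal drops.

On day one, desalt the antibody into 5 mM borate, pH 8.5, because PBS aggregates bare gold. On day two, adjust the gold to that pH and test 2 to 20 µg antibody per mL. Take the lowest dose that keeps its color in 1% NaCl, plus 20%.

On day three, coat for an hour, block with 0.5% BSA, and wash twice at about 3,000 g for 15 minutes. Expect a red shift of a few nanometers without broadening. Prepare isotype and BSA-only particles alongside.

Spend days four and five staining blocked MCF-7 cells at OD 0.1 to 1, with MDA-MB-231 negatives, unstained cells and parallel immunofluorescence. Check that your antibody recognizes the extracellular domain, since these particles penetrate poorly.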